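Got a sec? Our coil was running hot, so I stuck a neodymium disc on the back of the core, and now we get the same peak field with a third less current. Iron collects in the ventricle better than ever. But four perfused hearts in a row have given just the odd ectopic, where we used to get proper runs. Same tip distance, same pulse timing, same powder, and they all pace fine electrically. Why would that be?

Most likely the disc is stopping the iron from letting go. You've matched the peak field, but it no longer drops to zero between pulses, so the particles stay pressed against the wall. That's excellent for collecting them and poor for pacing, which seems to need them to loosen and strike again on every beat. Normal electrical pacing fits with the stimulus being the problem.

The quickest test is to take the disc off and restore the old current in the same heart, without adding iron. Withdraw the magnet briefly first so the iron can loosen. If runs return, and vanish with the disc back on, you have your culprit.

It could be hurting you in three ways, likeliest first:

- The iron stays pinned between pulses. Put a Hall probe at your working distance and compare the whole waveform with and without the disc. A raised baseline is the giveaway. Even a modest one can nearly abolish capture, and a higher peak is unlikely to compensate, so get the field back to zero for most of each cycle and accept some washout.
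- The steady field is packing the powder into a lump. Suspect this if removing the disc only works after you flush and give a fresh dose.
- The disc is pushing the core towards saturation. Matching your old peak makes this less likely, but if field against current flattens off, turning it up won't recover the swing.

If you want to keep the disc, drive reverse current throughout each gap to cancel it. That needs a bipolar amplifier and, because the gaps need to be longer than the pulses, can make as much heat as you saved. A better use is to collect the iron with a removable magnet, then take it away for pacing.

For the original heat problem, I'd go back to the plain core and shorten the pulses until capture starts to suffer, then add a little margin. Halving the width roughly halves the heating, provided the current still reaches its peak. Moving the tip closer lets you use less current, and a fan or water jacket should help with the rest.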